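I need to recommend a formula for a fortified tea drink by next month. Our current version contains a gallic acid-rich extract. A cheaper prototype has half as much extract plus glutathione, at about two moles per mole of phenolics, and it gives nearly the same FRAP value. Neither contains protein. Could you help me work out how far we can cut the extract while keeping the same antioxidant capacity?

Hold off on cutting it, because that match may be an assay artefact. At your ratio, a thiol with little response of its own can roughly double the phenolic FRAP signal, and some pairings give nearly fivefold. That could conceal the entire missing half, and it demonstrates no biological benefit. Simple electron counting for phenol recycling tends to undercorrect it.

Base the formula on CUPRAC instead. Mix 2 mL of diluted drink with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, then read at 450 nm after 30 minutes.

Evidence beyond pure compounds is thin, so assay your ingredients separately and blended at identical final concentrations. Look for agreement with their sum within about 5%.

For the phenolic share, pretreat laboratory aliquots with 5 moles of mercury(II) acetate per mole of thiol. It is highly toxic and needs hazardous-waste disposal, well away from food work. Require an unchanged blank and recovery of the extract-only reading within about 10%.

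Then choose the cheapest blend matching your current CUPRAC total.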